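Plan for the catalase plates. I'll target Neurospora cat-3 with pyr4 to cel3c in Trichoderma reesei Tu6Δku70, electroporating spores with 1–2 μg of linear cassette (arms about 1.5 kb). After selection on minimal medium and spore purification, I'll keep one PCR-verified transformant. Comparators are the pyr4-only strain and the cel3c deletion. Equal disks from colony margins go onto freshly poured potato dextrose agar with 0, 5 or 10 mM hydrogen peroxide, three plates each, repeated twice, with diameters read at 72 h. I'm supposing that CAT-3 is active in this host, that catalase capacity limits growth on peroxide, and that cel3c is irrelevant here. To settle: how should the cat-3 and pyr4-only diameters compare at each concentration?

I first want to know whether the peroxide lasts long enough to matter. A 20 mL plate holds 100 or 200 μmol, and some will be lost to reactions with the medium, especially if it is added hot. Added to cooled agar and used fresh, though, it should remain inhibitory while the disks establish. The fungus will then destroy it locally. With a diffusion coefficient of roughly 10⁻⁵ cm²/s, peroxide moves about 1 cm in 14 hours and 2 cm in 72, so a small disk cannot quickly clear the plate, and the margin keeps meeting fresh supply. Even if the stress fades later, an earlier start persists: a 12-hour advantage at roughly 0.4 mm/h radially is about 10 mm in diameter.

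Could either dose swamp the extra enzyme? Catalases generally don't saturate until well above 10 mM, so more enzyme should mean faster removal at both concentrations. Native catalases will give the comparator some tolerance, but your supposition is that this capacity is limiting. Both strains could conceivably stall at 10 mM, although millimolar peroxide usually slows established mycelium of this kind without killing the whole disk.

I also wonder whether the colonies run out of plate. At roughly 0.3 to 0.5 mm/h, a 5 mm disk reaches 50 to 80 mm by 72 hours. That is close to the edge of a 90 mm dish for unstressed colonies, so I'd mark the margins at 48 hours too, but stressed colonies should have room.

I expect about equal diameters without peroxide, and larger cat-3 than pyr4-only colonies at both 5 and 10 mM. Both should shrink as the dose rises, with cat-3 shrinking less and its proportional advantage probably greatest at 10 mM, though the gap in millimetres need not be. The cel3c deletion should track the pyr4-only strain.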